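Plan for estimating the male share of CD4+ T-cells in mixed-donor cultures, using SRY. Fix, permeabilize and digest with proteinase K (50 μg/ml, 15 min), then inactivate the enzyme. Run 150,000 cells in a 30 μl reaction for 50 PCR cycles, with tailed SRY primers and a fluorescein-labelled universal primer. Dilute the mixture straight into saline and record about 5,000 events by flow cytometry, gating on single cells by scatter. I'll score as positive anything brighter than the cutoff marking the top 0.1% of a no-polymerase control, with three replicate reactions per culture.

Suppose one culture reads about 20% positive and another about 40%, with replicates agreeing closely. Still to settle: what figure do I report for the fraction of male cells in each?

Reading these percentages as male fractions requires the labelled product to stay in the cell that made it. At roughly 0.2 pL each, 150,000 cells occupy about 30 nL, or 0.1% of the reaction, and sit about 60 μm apart, closer once they settle. A short amplicon diffuses that far in tens of seconds, about one cycle. Cells digested enough to admit polymerase, then repeatedly heated, are unlikely to hold all their product or exclude their neighbours'.

Very little leakage would matter. Assuming roughly 0.3 μM primer, the tube can make about 5 × 10¹² products. Just 1,000 escaped copies would reach that ceiling in about 32 efficient doublings, well within your 50 cycles, and free solution probably amplifies better than a fixed nucleus. Every cell would then be bathed in labelled product, amounting to tens of millions of molecules per cell, whereas detection needs only thousands. Female cells could pick it up or amplify it themselves. Dilution into saline reduces free fluorescence but need not remove retained product.

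The no-polymerase control cannot reveal this, because it makes neither amplicon nor labelled primer-dimer. Its cutoff accounts only for autofluorescence and primer sticking. Meanwhile, male cells with an inaccessible single SRY copy, or which lose their product, will read negative. Either error could be tens of percentage points, and both would repeat closely across replicates.

You cannot yet report a male fraction for either culture. The 20% and 40% are only the shares above your cutoff, probably inflated by product transfer, and even their ranking needs checking. Run female-only, male-only and known mixtures with polymerase, marking the female cells with a label that survives the procedure. Female cells turning positive only when males are present would confirm transfer. For the figures themselves, use X/Y FISH or digital PCR on extracted CD4+ cell DNA, taking the male fraction as twice the SRY copies divided by the copies of an autosomal reference.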